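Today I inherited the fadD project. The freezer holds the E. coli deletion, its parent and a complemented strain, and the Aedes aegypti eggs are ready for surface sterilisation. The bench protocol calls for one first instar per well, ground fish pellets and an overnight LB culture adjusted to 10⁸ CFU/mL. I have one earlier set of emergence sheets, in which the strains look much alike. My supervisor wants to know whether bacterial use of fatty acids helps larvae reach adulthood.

Each adult on those sheets grew up with two possible bacterial contributions: material the cells accumulated in LB, and material they made from the pellets. At 10⁸ CFU/mL the first is probably substantial, since even non-dividing bacteria can slowly carry many larvae to adulthood at that density. Matching emergence is thus what I might see whether or not fadD matters. Timing pupation more finely would not remove that subsidy.

I need the bacteria to build their biomass in the well. I will wash all three strains and run them at about 10³ CFU/mL alongside 10⁸, plating the inocula, matching food and leaving some wells sterile. Should the parent falter, I will step upwards to the first dependable dose.

I plan five independent batches, scored daily for 14 days as adult, stalled or dead. Water counts over time and fourth-instar counts will tell me whether the mutant multiplies and colonises normally.

My binomial model is adult ~ strain * dose + (1 | batch), with adjusted contrasts at each dose. I will credit the pathway if the lightly inoculated mutant yields fewer adults, its counts match the parent's, and complementation restores development.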